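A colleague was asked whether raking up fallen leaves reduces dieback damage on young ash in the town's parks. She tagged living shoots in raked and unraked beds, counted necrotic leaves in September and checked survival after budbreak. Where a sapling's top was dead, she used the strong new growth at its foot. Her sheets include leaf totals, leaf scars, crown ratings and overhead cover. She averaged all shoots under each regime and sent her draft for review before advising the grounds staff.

The comparison needs redoing, because the growth at the foot of those saplings is not equivalent to a branch shoot. Vigorous collar sprouts seem bound to suffer, with their many leaves close to the litter on a susceptible tree. Yet they can have much less necrosis and mortality than ordinary shoots. Whichever regime has more ruined crowns may have more tagged sprouts, and so look better than it is.

The size of the error follows from pooled mortality = (1 − f) × ordinary mortality + f × sprout mortality, where f is the share of sprouts. If a third of the shoots are sprouts and hardly any die, mortality comes out about a third too low. That could hide a benefit of raking or create a false one.

The revision should go as follows.

1. Establish each shoot's origin, and graph necrosis and death against origin and leaf total within beds. This check matters because the sprout advantage rests on sparse, unadjusted observations.
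2. Separate the very vigorous shoots, starting with those above 20 leaves, and state their share under each regime.
3. Mark shoots killed by girdling below the year's growth as missing, since their own leaves may not be responsible.
4. Fit linked binomial logit models to the ordinary shoots, with tree and bed random effects. Explain necrosis by raking, crown status and cover. Explain death by those terms plus necrosis probability and defoliation.
5. Repeat the fit with all shoots and show both answers. If none of n sprouts died, give about 3/n as the upper 95% limit, noting that clustering raises it.

Finally, her advice should concern damage only. To say anything about spore production, she would need to overwinter fallen rachises, incubate them moist and score apothecia.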